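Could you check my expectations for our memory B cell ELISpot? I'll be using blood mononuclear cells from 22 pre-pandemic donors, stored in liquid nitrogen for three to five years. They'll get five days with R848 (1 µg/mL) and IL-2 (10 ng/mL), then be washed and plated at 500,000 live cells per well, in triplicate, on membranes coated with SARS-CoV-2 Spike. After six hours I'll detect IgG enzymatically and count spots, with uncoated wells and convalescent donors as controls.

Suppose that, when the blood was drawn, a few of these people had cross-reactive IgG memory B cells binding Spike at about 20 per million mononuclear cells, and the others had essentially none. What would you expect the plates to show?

I'll begin with the unexpanded number: 20 per million in 500,000 cells is ten specific cells per well, or thirty across a triplicate. The plated population will have changed, though. R848 and IL-2 drive memory B cells through several divisions and into antibody secretion, while many other cells persist or die. If roughly a third to a half of the precursors respond and each leaves four to ten secreting descendants, I get about 15–50 spots per well, somewhat more if other cells are lost.

Could years of freezing leave the cells alive but unresponsive? To push that signal down to a background of a few spots, I'd need to lose around 80–90% of the response. At liquid nitrogen temperatures, deterioration is negligible over three to five years. Most damage occurs during freezing and thawing, and properly stored memory B cells generally respond well to this stimulation. I'd expect a modest loss at most, and a diluted total IgG well would identify an occasional poor vial.

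I also wonder whether anything saturates. Each well might hold roughly 5,000–25,000 IgG-secreting cells, but a Spike coat captures only the relevant antibody, and washing removes what accumulated in culture. A few dozen spots are well below the several hundred at which they merge, and six hours is enough for active plasmablasts to form them. Irrelevant IgG may add some haze, which the uncoated wells will help you judge.

So I'd expect the few cross-reactive donors to show clear Spike spots, roughly tens per well, with the others at or near their uncoated background. Convalescent controls should generally be stronger, possibly needing dilution. I'd report spots per million cultured cells or as a fraction of IgG-secreting cells, since expansion means the counts won't directly equal the original frequency in blood.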